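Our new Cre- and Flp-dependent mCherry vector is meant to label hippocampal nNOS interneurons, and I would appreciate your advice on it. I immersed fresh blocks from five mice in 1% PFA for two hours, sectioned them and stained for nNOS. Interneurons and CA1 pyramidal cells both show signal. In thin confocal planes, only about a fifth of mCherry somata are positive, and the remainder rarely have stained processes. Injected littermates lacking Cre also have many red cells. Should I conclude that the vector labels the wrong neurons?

A quick verdict that the antibody simply missed these cells would excuse a vector that appears to be leaking. That explanation deserves attention after fixation in 4% PFA, which can obscure nNOS and make correctly targeted neurons look negative. Your blocks received only a short immersion in 1%, and the pyramidal staining suggests that weak expression is detectable. There is no reason to redo the fixation.

Proceed with the standard assessment. Calculate 100 × somata positive for both markers / all mCherry somata for each mouse, and state how the tissue was prepared. Somatic scoring overlooks neurons that stain only in their processes, but you have looked and found few.

Next, count red cells over matched areas in the littermates lacking Cre. Their labeling demonstrates expression without a required recombinase, independently of any nNOS stain. Add a control lacking Flp, then try a lower dose or a new vector preparation with both controls included. Your reading of off-target expression is reasonable, and you should resolve it before using this vector for functional experiments.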